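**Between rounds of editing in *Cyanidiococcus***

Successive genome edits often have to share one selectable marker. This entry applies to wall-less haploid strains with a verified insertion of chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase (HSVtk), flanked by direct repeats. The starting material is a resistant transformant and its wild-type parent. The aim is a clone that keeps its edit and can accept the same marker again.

1. Match the counterselection drug to the genus, because HSVtk substrates are not interchangeable across Cyanidiophyceae. For *Cyanidiococcus*, choose 5-fluoro-2′-deoxyuridine (5-FdU). The customary ganciclovir serves in *Galdieria*, but here it causes only mild inhibition, leaving recombinants heavily outnumbered.
2. Inoculate acidic liquid medium containing 10 µg/mL 5-FdU and no chloramphenicol. Cells retaining the kinase activate the drug and die, whereas those that lose the cassette can grow.
3. Culture parent and transformant with and without drug to distinguish selective killing from general toxicity. The conditions are known from one haploid background, so bracket the dose in twofold steps whenever the strain or medium changes.
4. After seven days, choose a dose that spares the parent but kills most transformant cells. If you see only slowing throughout, change the HSVtk substrate.
5. Retain the seemingly lifeless culture, since marker-free growth takes about three weeks from inoculation.
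6. Purify clones, confirm loss with primers outside and inside the cassette, and test for renewed chloramphenicol sensitivity. These checks exclude survivors that merely have an inactive kinase.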